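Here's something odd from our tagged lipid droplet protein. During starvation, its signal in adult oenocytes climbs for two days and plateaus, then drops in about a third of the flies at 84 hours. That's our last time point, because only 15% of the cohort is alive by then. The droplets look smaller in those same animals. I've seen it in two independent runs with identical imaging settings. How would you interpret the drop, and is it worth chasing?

The drop may be a normal late phase that your assay cuts short. Oenocytes accumulate lipid released by the fat body, then lose it. But with only 15% alive, you may be sampling dying flies or unusual survivors.

I'd give it one experiment. Flies on PBS, and possibly plain agar, can die before their reserves require, so run your medium alongside 2% agar with the holidic diet's salts, trace metals and buffer. Sample at 60, 72 and 84 hours, then daily through day seven if survival allows:

- Score climbing or righting before dissection, to see whether low signal is confined to moribund flies.
- Stain neutral lipid in oenocytes and fat body, where small droplets can reappear late. Measure triglyceride and glycogen before concluding reserves are exhausted.
- Include propidium iodide on unfixed tissue to catch dying cells.

Chase it if vigorous flies lose the protein, especially before their droplets shrink, which would suggest regulated removal.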